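When you stain isolated Arabidopsis leaf trichomes for pectin with Toluidine Blue O (TBO), you might expect a few minutes to suit every preparation, and paleness to mean that the chelator has stripped the pectin. But staining depends on how the trichomes were released. After 5 minutes in TBO, most trichomes released by brief vortexing look pinkish purple, while most released by gentle stirring look transparent or weakly stained. After about an hour, both look pinkish purple. The evidence is unquantified microscopy.

This holds for wild-type Col-0 trichomes released with glass beads in PBS containing 50 mM EGTA, either vortexed for 3 × 30 seconds or stirred for 60 to 90 minutes, with or without gradient purification. The timing isn't established for mutants, other species or plants much older or younger than six weeks. Five minutes is still enough for vortexed trichomes.

One guess is that vortexing injures the wall and lets dye in quickly, while stirred walls admit it slowly. Alternatively, vortexing may break pectin into more stainable material, or the longer chelator exposure during stirring may remove or alter some readily accessible pectin. The late color argues against wholesale pectin loss, but doesn't prove that walls are undamaged or pectin is fully retained.

For stirred trichomes, proceed as follows.

1. Stain in TBO for about an hour to bring up the pinkish purple color.
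2. Cross-check a separate aliquot with Ruthenium Red, which colors both stirred and vortexed trichomes evenly red. It shows that pectin is present, but could miss a partial loss.
3. To check your own material, split one stirred preparation, vortex half with beads for 3 × 30 seconds, and stain aliquots of both halves in TBO for 5 and 60 minutes. Faster color after vortexing shows that handling affects staining and that stainable material survived stirring, but doesn't identify the mechanism.

If you need to compare intensity between groups, run that check, and then first try a time course of 5, 30, 60 and 120 minutes, choosing a time at which every group has plateaued. Whether this makes intensities comparable isn't established.

If both halves stain at 5 minutes, keep the short stain. If neither stains at 60 minutes, check the dye and test with Ruthenium Red before concluding that pectin is gone. If the stirred half colors only at 60 minutes, use the hour-long stain.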